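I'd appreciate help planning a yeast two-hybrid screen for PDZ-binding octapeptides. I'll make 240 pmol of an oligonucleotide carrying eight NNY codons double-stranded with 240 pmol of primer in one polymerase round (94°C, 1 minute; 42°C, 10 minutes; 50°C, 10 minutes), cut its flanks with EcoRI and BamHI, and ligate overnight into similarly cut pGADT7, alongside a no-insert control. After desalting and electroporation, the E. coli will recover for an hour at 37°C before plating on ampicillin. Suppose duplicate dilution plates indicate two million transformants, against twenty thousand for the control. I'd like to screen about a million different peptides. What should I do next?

I first want to know whether two million colonies means anything like two million peptides. Empty vector could inflate the count, but the control puts that background at about 1%. It would need to approach half the library to threaten the target, which is unlikely with incompatible ends and a hundredfold increase on adding insert.

Could a few inserts dominate? NNY gives 32 codons encoding 15 amino acids and no stops, so there are about 2.6 billion possible octapeptides. The 240 pmol supplies roughly 10¹⁴ molecules, and a single polymerase round cannot amplify favourites. The hour of recovery might allow some division, but much of it is lag after electroporation. Even a full doubling would leave about a million independent clones, and I expect nearer two million, almost all different.

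Because most PDZ domains recognise a free C-terminus, I'd also confirm that the downstream flank places a stop directly after the eighth codon. Otherwise every peptide would end in the same fixed tail. That takes only a glance at the oligonucleotide sequence, and nothing here suggests it is wrong.

So I'd go ahead and harvest the library. I'd plate the whole transformation on large ampicillin plates and sequence about twenty colonies to confirm single, varied, in-frame inserts. Then I'd scrape and pool the colonies, freeze glycerol stocks and maxiprep the rest without prolonged liquid growth. After checking that the PDZ bait does not activate the reporters alone, I'd transform the library into the bait strain and count transformants on medium lacking leucine and tryptophan. Sampling from two million evenly represented clones, about 1.4 million yeast transformants gives a million different peptides, so I'd aim for three to five million for margin. Finally, I'd select on reporter medium, then sequence the positives and retest them against the bait and empty bait vector.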